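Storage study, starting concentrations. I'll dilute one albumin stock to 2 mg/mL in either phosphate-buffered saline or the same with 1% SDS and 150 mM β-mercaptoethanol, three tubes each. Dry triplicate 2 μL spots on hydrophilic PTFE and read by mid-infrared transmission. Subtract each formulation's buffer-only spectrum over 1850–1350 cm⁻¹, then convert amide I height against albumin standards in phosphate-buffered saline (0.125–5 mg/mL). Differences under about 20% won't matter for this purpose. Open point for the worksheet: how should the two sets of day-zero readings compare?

Both sets should read close to 2 mg/mL, with any difference comfortably inside the 20% that matters here.

Amide I, near 1650 cm⁻¹, comes mainly from the carbonyl stretch of the peptide backbone. Every spot contains 4 μg of the same albumin, and neither unfolding it nor reducing its disulfides changes the number of peptide bonds. The target concentration also sits well within the standard range.

Could the additives contribute absorbance of their own? Each treated spot carries 20 μg of SDS, five times the protein mass, so an overlapping band would matter. However, SDS has no carbonyl or amide group. Its strong bands are the C–H stretches around 2850–2960 cm⁻¹ and the sulfate bands around 1200–1250 cm⁻¹, both outside the subtraction window. Its C–H bend near 1470 cm⁻¹ lies inside the window, but it is well clear of amide I and is present in the matching blank.

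β-Mercaptoethanol also lacks a carbonyl group, and much of it evaporates as the spot dries. Whatever remains has no strong band at amide I, and the formulation's own buffer spectrum accounts for it as well.

SDS and reduction do alter albumin's conformation, which can change the band's shape and height a little. Albumin retains substantial helix in SDS, though, and the band remains broad and in nearly the same place. As a rough estimate, I would allow several percent to about 10% for this and ordinary spotting variation together.

For the worksheet, the expected day-zero value is about 2 mg/mL in both formulations, using the one standard curve in phosphate-buffered saline. I will average the three spots for each tube and use that mean as its starting concentration for the storage study.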